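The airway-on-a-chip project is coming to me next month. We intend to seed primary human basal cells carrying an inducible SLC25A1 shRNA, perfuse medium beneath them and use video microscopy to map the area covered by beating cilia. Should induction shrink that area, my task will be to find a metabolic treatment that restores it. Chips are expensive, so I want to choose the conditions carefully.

The usual design would overexpress ACSS2, put acetate in the reservoir and take a rise in acetyl-CoA as confirmation. Its flaw is that the rise needn't come with any benefit. In conventional air-liquid interface cultures of these cells, ACSS2 elevates basal-cell acetyl-CoA, but ACSS2 with acetate reduces ciliation beyond what SLC25A1 knockdown does alone. I can't assume the same result under perfusion, but I'd rather commit chips to the treatment that helps on inserts and test it there.

That means perfusing citrate and equipping the cells to absorb it.

Before seeding, I'll transduce the inducible line with SLC13A5 or an empty vector. This step matters most, as native expression of the importer is very low. A scramble line from the same donor will get the same viral load and inducer.

Next I'll assign knockdown chips to four conditions: neither component, citrate only, SLC13A5 only, and both. Flow rate and medium pH will be the same throughout.

Early in the run, I'll sacrifice spare chips, rinse them and assay the cell extracts for citrate. The concentration in the reservoir won't tell me what got in. If the intracellular level hasn't risen, I'll fix delivery before continuing.

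About three weeks after introducing air, I'll record the videos, stain for ciliated area and measure FOXJ1 mRNA. Staining matters because a video can miss cilia that aren't moving. Going by insert cultures, I'm looking for an incomplete recovery with both components and no gain from the importer alone.

To establish that transport is what the cells are missing, I'll also compare shRNA-resistant wild-type SLC25A1 with transport-dead R282H at matched protein levels. Only the former should work.

I'm allocating the first batch to SLC13A5 and citrate, and I'll keep that treatment if the ciliated area and FOXJ1 both improve.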